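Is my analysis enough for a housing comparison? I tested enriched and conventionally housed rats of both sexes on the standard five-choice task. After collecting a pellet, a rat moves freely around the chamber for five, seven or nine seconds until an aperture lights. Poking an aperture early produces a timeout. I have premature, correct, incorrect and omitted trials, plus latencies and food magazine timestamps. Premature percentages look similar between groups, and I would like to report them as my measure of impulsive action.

A hasty reanalysis that counted magazine exits as canceled responses would mislabel ordinary movement as impulsivity. Canceled responses matter when an animal must keep its snout in a port until a cue. There, it often withdraws and returns without reaching a reward port, so counting only completed responses can miss a group difference. Your rats move freely during the wait. They have no required hold to break, and premature aperture pokes are the right measure.

You can proceed with the usual analysis.

1. Apply the same training criteria and session exclusions to both groups, ideally with housing labels concealed.

2. For each rat, calculate the premature percentage as 100 × premature / (premature + correct + incorrect + omitted). State this denominator, because conventions vary.

3. Calculate and plot that percentage at each scheduled delay. Longer waits usually draw more early pokes, and pooling could dilute a difference at nine seconds.

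4. Test housing, delay and their interaction, accounting for sex, shared cages and repeated measurements of each rat. A binomial mixed model of the underlying counts is suitable, provided you check for overdispersion.

5. Plot individual animals to see whether a few extreme rats determine the group averages.

6. Compare completed trials, omissions, correct response latencies and pellet collection latencies. Also calculate accuracy as 100 × correct / (correct + incorrect). These checks help you spot differences in motivation, movement, learning or attention that could complicate interpretation.

7. Report the estimated housing effect with its confidence interval, so readers can see how large a difference remains plausible.

If the model agrees with your first impression, write that housing did not detectably change premature responding on the five-choice task. That does not prove equivalence or cover every kind of impulsivity, but it is a sound result, and it needs no additional score from the magazine timestamps.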